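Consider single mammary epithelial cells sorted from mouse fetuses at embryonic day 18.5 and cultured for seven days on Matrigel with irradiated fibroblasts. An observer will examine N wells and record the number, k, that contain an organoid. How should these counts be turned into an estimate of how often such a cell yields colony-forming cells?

Wells containing colony-forming cells are either seen or overlooked. If inspection catches a fraction s of them, the visible frequency is approximately s times the frequency wanted, which is therefore about k/(Ns).

For adult CD61+ luminal cells, s is only around one half, so comparisons involving them call for replating, blank wells included. These founders, however, are fetal. Under these culture conditions, visible counts and replating give almost identical frequencies for fetal cells, making s effectively one. The expression reduces to k/N, so count the organoids and report that fraction with its binomial confidence interval.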